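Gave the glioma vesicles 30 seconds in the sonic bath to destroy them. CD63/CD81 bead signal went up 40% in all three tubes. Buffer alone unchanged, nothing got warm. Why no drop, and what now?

Thirty seconds in a bath is usually too gentle to destroy vesicles. The assay counts anything carrying both CD63 and CD81, so you probably split vesicles or dispersed clumps into more detectable pieces. You may also have released some from the tube walls. Signal falls only when pieces rarely carry both markers.

For a destruction control, sonicate longer. About 20 minutes can bring signal near background, but sonicators and preps differ:

- Split one prep into equal aliquots without detergent and sonicate for 0, 5, 10, 20 and 30 minutes, keeping them cool.
- Choose the shortest time at which signal levels off near the blank.
- If possible, confirm with single-protein assays that both antigens survive, since epitope damage also removes signal.

If signal persists, try 0.5 to 1% Triton X-100 for 20 to 30 minutes at room temperature, vortexing before dilution and capture. Include a detergent blank and, if available, a nonvesicular positive control to check that the antibodies tolerate the final concentration. Don't substitute Tween-20, which can raise the signal even at 15%.

Next try RIPA buffer, since some tetraspanin complexes survive milder detergents, and dilute it well before adding beads. If that also fails, use isotype beads to check for nonspecific binding and clean up the prep by size exclusion.

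Particle sizing before and after sonication could confirm more, smaller particles, though both declumping and fragmentation give that result. Either way, standardize mixing before each assay, since handling alone has just moved your result by 40%.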